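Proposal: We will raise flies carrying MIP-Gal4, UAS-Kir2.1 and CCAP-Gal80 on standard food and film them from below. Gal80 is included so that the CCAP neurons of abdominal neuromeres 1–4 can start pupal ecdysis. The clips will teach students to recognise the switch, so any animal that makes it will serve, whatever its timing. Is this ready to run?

Review: The plan depends on an inhibitor, and inhibitors often leave some activity behind. That misleads when a result requires the remainder to be zero. CCAP-Gal80 does leave MIP-Gal4 partly active in these neurons, where lines made from the co-expressed bursicon genes, Burs-Gal80 and Pburs-Gal80, suppress it. In a timing experiment, the resulting Kir2.1 might conceal part of an acceleration.

Here, however, the cells need only work well enough to start ecdysis, and animals of exactly this genotype do make the switch. CCAP-Gal80 is sufficient for that purpose. Keep the stocks you have, set up the cross and film as proposed.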